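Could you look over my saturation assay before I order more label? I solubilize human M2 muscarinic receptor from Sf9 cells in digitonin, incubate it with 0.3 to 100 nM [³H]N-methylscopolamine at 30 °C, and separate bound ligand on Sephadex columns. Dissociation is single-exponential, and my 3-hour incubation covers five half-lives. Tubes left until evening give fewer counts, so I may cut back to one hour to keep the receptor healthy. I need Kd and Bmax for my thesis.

Plan on about 15 hours instead. In this preparation, binding overshoots at about 20 minutes, then falls to a nonzero plateau that holds from 9 to 21 hours. Sites appear to shift slowly toward lower affinity, which single-exponential dissociation does not reveal. Stopping at one or three hours therefore inflates affinity, capacity, or both.

Confirm the timing in your extract:

1. Follow specific binding at 2, 10, and 80 nM. Sample densely through the first hour, then at 3, 6, 9, 15, and 21 hours.
2. See where the decline ends. A stable, nonzero level favors redistribution, while continuing loss suggests inactivation.
3. Choose a time on the plateau at all three concentrations.
4. Run a separate saturation curve at that time, and check that the time-course endpoints lie on it. Expect a Kd near 10 nM.

The mechanism is unproven, and the death of a fragile subpopulation could also leave a plateau. If that worries you, add saturating radioligand late. Sites that have merely lost affinity should fill again.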